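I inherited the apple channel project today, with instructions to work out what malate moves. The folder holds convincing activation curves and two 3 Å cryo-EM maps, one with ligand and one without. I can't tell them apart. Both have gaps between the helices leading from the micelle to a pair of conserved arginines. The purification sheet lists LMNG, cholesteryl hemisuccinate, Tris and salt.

That hemisuccinate worries me. With its sterol wedged in a gap, its carboxylate could claim malate's arginines and keep both samples plugged with lipid. Further refinement can't recover a state that never reached the grid. I need protein that has never seen this additive, frozen with and without malate under otherwise unchanged conditions. Then I'll classify in C1 around the pore and gaps, watching lipid occupancy because the backbone may barely move. The idea has little precedent, so if the new classes match the old, I'll pursue bilayers and voltage.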